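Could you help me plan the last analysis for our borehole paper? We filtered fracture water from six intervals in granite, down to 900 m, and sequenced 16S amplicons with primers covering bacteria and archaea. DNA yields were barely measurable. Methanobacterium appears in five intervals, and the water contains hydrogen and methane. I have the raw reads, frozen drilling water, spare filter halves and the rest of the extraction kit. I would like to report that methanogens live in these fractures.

Most people would first delete published contaminant genera and accept whatever fits the chemistry. But those lists derive mainly from bacterial surveys, and methanogens also turn up in extraction blanks. Your Methanobacterium could pass regardless of its origin, so I would proceed as follows.

1. Above all, make extraction blanks from the remaining kit and amplify them with your two-domain primers. Add drilling water and no-template controls, and sequence everything, even without bands.
2. Before filtering, compare the counts and prevalence of each exact Methanobacterium variant between samples and controls. Matches in laboratory blanks suggest laboratory contamination, while matches only in drilling water suggest introduction on site.
3. Before discarding a match, check whether a neighboring or co-sequenced sample rich in it could have leaked into the control.
4. Extract the spare filters independently and look for the same variants.

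Call recurring variants absent from controls probable residents, and those comparably represented in controls possible contaminants. Disclose that blanks made afterward are only a partial remedy. No safe abundance cutoff has been established.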